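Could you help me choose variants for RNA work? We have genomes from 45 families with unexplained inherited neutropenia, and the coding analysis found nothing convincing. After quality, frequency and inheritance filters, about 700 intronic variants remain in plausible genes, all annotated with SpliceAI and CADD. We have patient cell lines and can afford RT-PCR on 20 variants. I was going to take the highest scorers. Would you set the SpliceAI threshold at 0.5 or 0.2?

Neither threshold is enough. Variants that damage a branchpoint, the intronic base used in the first step of splicing, can score modestly or even zero in SpliceAI, so lowering the bar cannot recover them all. CADD is a poor backstop because working branchpoints need not be conserved. Keep your list for pseudoexons and other defects, and also put all 700 variants through these steps with no SpliceAI requirement.

1. Run BPHunter, or intersect the variants with branchpoints mapped 3–100 nucleotides upstream of acceptors. Include predicted sites, since experimental maps alone could cost you about half the real hits.

2. Keep substitutions and deletions affecting the branchpoint or the two bases upstream, following the transcript's direction. Check each deletion's full span. In BPHunter, require at least 3 out of 10.

3. Put whole-motif deletions and changes at the branchpoint or its −2 position first. Favor an intron's only branchpoint, then the two nearest the acceptor in introns with at most three. Prefer a full or relaxed consensus match, several supporting sources and little population variation. Mildly demote pyrimidine swaps at −2, and count conservation only as a bonus.

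4. Separately flag every new acceptor dinucleotide between the branchpoint and the natural acceptor, however weak the site looks.

5. Reserve some of your 20 assays for each class, according to segregation and phenotype fit. Never re-sort the merged list by SpliceAI, which would bury these candidates again.

Before ordering primers, confirm that the pipeline recovers published variants of both classes. Design the assays to detect exon skipping and retention of part or all of the intron.

Expect many negatives, and remember that missplicing alone does not establish pathogenicity. This route handles insertions poorly and misses distal or newly created branchpoints. Its gain over a permissive cutoff is unmeasured, so record which route found each confirmed variant.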